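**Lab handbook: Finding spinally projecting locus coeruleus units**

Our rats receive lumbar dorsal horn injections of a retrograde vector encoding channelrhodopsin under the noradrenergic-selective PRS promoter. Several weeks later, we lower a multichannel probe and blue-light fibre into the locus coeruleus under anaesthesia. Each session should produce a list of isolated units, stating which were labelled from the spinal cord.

1. Search ventrally with light, because these cells may be silent. Record two baseline minutes and confirm a burst and pause after contralateral hindpaw pinch.
2. Give twelve 1 s pulses, about 20 mW, 18 s apart. Weakly expressing cells need time to charge.
3. **Assign the tag from these pulses.** Require consistently more spikes than in the second before (paired permutation, p < 0.01) and matching waveforms. This suffices because activated noradrenergic cells appear to inhibit untransduced neighbours, so relayed excitation is improbable.
4. Mark flat or inhibited units untagged when neighbours respond, since light evidently arrived. Use ambiguous only for doubtful isolation, consistency or illumination.
5. Measure timing with twenty pulses each at 5, 20, 100 and 200 ms, 3–5 s apart. **Keep poorly locked units tagged.** Timing mainly reflects photocurrent, and filtering on it sacrifices perhaps a third to a half of responders.
6. Stain for dopamine β-hydroxylase, because step 3 requires selective expression, and run opsin-free controls for artefacts.
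7. Pilot the settings and collision-test key units. The evidence is limited, and other labs' experience is mixed.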